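A virologist might reasonably assume that hepatitis E virus lacking its membrane-wrapping protein is bare. Some cells release it wrapped anyway, so antibodies cannot touch its shell, and positive sera test negative. More generally, a weak response to something added may reveal an obstacle between two perfectly good binding partners.

Users of our imaging facility should bear this in mind for projects like the following.

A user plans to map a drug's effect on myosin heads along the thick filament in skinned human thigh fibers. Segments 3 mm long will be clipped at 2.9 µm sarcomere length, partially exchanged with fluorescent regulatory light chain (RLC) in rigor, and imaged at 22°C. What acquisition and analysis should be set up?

Only some of these binding sites lie behind an obstacle, and those are liable to be underrepresented. Incoming RLC is in the antibody's position, with overlapping filaments as a leaky wrapping. The outer zones may therefore look depleted of heads, while light from the center spills into them. Detergent can unwrap a virus, but this lattice belongs to the structure being measured and must stay.

In rabbit psoas, RLC exchanged in rigor can concentrate outside overlap, in the central P-zone. Ease of entry probably outweighs any release promoted by cross-bridge strain. Laboratories have had mixed results, so we ask users to check their own fibers.

Log the exchange length, and locate the start of overlap at half that length minus your thin-filament length. Measure blur with beads, then fit intensity with both uniform and zonal densities. Acquire four polarization combinations, and report the drug's effect as a change in the intensity-normalized orientation parameter P2, confirming it under both fits.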